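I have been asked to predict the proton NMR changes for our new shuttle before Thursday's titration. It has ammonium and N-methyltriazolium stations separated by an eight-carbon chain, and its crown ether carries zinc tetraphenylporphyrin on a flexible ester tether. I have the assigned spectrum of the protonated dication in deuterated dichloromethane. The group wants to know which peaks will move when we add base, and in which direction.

I could borrow shifts from a plain crown shuttle, which would send the N–CH₃ upfield. But that assumes an extended thread. What can this porphyrin reach?

Electrostatics and π-stacking should favor a compact dication, with the porphyrin already shielding the vacant triazolium. Eight carbons will not guarantee separation. Once base sends the crown onto the triazolium, the fold should loosen, and the methyl can lose more shielding from the porphyrin than it gains from the crown. So I will predict a downfield move of roughly 0.6 ppm.

I need independent evidence of ring position. I will look for about +1.5 ppm at the triazolium C–H, +0.7 ppm at its adjacent CH₂, and −1.2 ppm at the CH₂ groups flanking the ammonium, where positive means downfield. If those agree, the ring has moved.

The folding explanation rests mainly on calculations, so I trust the direction more than the size or mechanism. To check it, I will ask that we also switch a porphyrin-free analogue, whose methyl should go upfield.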